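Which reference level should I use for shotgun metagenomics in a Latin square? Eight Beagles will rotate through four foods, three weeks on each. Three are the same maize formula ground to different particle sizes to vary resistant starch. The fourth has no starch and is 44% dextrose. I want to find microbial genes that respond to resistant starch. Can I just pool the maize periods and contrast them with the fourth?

Try the dextrose food on a few dogs before committing to the square. Give it for at most two weeks, and compare stool score, fecal dry matter, intake and weight with their normal values. You want 3.5–4, where 1 is liquid and 5 is hard. Stop for repeated scores under 3, or falling intake and weight.

Beagles on such food get diarrhea and have a very different microbiota, whereas versions of one maize formula with about 0.5–2% resistant starch give nearly the same community. Your pooled contrast risks comparing each dog while ill with itself while well, and rotation cannot correct that. Findings vary from lab to lab, so test the starch effect yourself: assay the finished foods, log tolerance in every period and run all six pairwise contrasts.

If the food fails, pregelatinized starch in place of dextrose might solve it, but must pass the same screening. Use the fourth food as your reference only if it is tolerated. Otherwise, report the diarrhea and build your gene list from comparisons among the maize periods.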